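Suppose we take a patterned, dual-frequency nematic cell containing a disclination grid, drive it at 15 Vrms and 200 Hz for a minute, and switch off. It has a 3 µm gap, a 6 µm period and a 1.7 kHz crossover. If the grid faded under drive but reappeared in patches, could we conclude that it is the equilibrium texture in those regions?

No, because that treats recovery after a disturbance as proof of lowest energy. A merely metastable state can also recover if the disturbance never takes it over its barrier. Your field reorients the bulk but probably leaves enough network structure to regrow, so you could mistake incomplete erasure for stability.

Low-frequency drive alone is an unreliable eraser, so test with something that destabilizes the lines. Strong director fluctuations near crossover do this, though their cause is unknown. Sweep from 5 kHz to 1 kHz at 8 Vrms over tens of seconds, more slowly if lines persist. Hold at 1 kHz until the cell is mostly vertical and clear, then switch off. If the patches were leftovers, those regions should stay free of grid over repeated cycles, even when viewed without polarizers.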